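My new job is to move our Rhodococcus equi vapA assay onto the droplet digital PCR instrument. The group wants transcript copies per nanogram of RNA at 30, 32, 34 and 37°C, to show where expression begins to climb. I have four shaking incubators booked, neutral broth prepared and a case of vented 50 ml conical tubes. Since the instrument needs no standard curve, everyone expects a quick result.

The usual approach is to use identical disposable tubes throughout and assume that their influence cancels, but plastic can turn vapA on where temperature should leave it off. The 30°C point could sit tens of times too high and flatten my curve. Absolute counting offers no protection, because the cells really make those transcripts.

I will therefore use glass for the starters and for three independent cultures at each temperature. Each gets 3 ml in a loosely capped 16 mm tube, starting at an OD600 of 0.1. I will harvest at the same growth phase, confirm that pH has not dropped, and stabilize the RNA at once. The ends of the series should differ on the order of a hundredfold.

The conicals can come in only if several from that lot agree with comparable glass vessels at 30°C, with the same fill and shaking. The next lot would need its own check. Evidence for this effect is narrow, and I do not know its size at intermediate temperatures, so glass throughout is simplest.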